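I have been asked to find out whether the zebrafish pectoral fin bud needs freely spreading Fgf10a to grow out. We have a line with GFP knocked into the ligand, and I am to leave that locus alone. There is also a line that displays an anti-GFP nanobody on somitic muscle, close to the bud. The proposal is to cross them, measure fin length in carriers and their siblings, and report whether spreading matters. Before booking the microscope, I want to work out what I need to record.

Most people would make the cross and go straight to fin length. But normal fins could simply mean that the nanobody caught nothing. A matching tag is no guarantee: Morphotrap captures worm Wnt and zebrafish FGF8a, yet fails with the worm FGF EGL-17::YPET, for unknown reasons.

So my first job is to image the muscle. Ligand should collect near the source in carriers only. If none does, I will express a receptor isoform that binds Fgf10a there instead, probably Fgfr2b, with a separately translated membrane marker. Then I will repeat the capture check and inspect the muscle, since an intact receptor might signal or bind other FGFs.

Next I will quantify ligand in the responding cells, matching stage and distance from the source. Only then can I interpret the fins. The worm receptor sink depletes partially and misplaces only about half its target cells, so normal fins may still be receiving enough ligand. I cannot assume that this approach transfers to fins, and it will not suit ligand delivered solely through cell contacts.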